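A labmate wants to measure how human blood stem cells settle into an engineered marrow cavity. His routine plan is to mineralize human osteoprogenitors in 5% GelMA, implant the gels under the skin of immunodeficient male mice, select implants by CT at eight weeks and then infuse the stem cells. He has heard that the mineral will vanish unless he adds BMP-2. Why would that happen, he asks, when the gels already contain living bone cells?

The advice is right, although the reason for the loss is unsettled. Without BMP-2, these gels lose their mineral within weeks under mouse skin and make no bone. His plan would leave him with no CT-positive implants to select and no marrow cavity for the stem cells to enter.

One possibility is that the cells store enough growth factors in the gel to start mineralization but too little to sustain it. Another is that the mineral laid down in culture simply dissolves or is cleared. He does not need to choose between them, because BMP-2 works in either case. It recruits and differentiates progenitors at a site that does not normally form bone.

With BMP-2, mineralized volume increases for about two months and bone with marrow develops. He should describe that bone as a human-mouse hybrid, since its shell comes from the host.

He should revise the surgery to load each 65 µL gel with a starting dose of 22.5 µg BMP-2 in 40 µL fibrin glue, then select implants at week 8 as intended.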